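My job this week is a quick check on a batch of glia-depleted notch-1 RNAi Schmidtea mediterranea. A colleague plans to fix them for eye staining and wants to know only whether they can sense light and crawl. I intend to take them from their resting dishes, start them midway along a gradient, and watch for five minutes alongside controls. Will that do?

These knockdowns do have a weakness that rest conceals: after 20 minutes of shaking under direct light, they reach the dark late or never, unlike controls. I would need that challenge if I were measuring the extent of their behavioral impairment. But my colleague asks only whether they can detect light and crawl, and directed travel to the dark at rest demonstrates both. Failure after shaking would not undo that answer. I will run the ordinary assay, score positions each minute, and pass the batch if the worms reliably move to the dark side.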